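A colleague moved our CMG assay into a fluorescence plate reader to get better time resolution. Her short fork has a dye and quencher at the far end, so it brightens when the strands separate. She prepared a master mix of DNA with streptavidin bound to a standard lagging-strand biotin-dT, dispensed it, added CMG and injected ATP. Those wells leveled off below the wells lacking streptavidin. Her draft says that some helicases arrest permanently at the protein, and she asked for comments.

The lower plateau does not establish arrest. Fluorescence depends on how many forks received CMG as well as how many helicases finished. A protein placed on a short fork in advance can reduce product by around half, most likely through interference with loading. The most valuable revision is to take it out of the master mix.

She should first secure the attachment, because her dye cannot report whether the obstacle is present. Streptavidin is stable on single strands yet comes away from standard biotin-dT within duplexes. Traptavidin or a PEG4 spacer improves retention. She should incubate the bound fork with free biotin and no CMG for an entire read at the reader's temperature, then examine it by gel shift. Substantial loss calls for a different attachment.

Next, she should combine 5 nM uncoated fork with 50 nM CMG in 0.1 mM ATPγS and leave it for two hours at 37°C. Excess traptavidin goes in afterward, for perhaps 5–10 minutes, with saturation confirmed in a pilot. She can then record at 30°C, injecting ATP to 2.5 mM along with excess biotin and single-stranded competitor to limit unwinding to one turnover.

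The plate needs wells receiving traptavidin before CMG, after CMG and not at all, plus a leading-strand obstacle that should suppress unwinding strongly. Recovery with late addition would implicate loading, though indirectly. Her geometry needs this comparison because some forks tolerate either order.

For a gel check, she should stop parallel samples after 10 minutes with buffer containing 0.5% SDS, 20 mM EDTA and micromolar competitor, and run them unheated under native conditions. With the modified strand labeled, bypass products should remain shifted, equally so with or without biotin.

Should a lag survive these changes, she ought to compare melting of bound and unbound duplexes before calling it steric.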